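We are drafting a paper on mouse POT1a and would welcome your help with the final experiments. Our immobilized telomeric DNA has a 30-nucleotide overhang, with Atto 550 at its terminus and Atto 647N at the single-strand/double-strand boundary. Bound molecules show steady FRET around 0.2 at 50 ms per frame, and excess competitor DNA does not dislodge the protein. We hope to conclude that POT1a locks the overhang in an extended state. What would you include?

I would make a comparison of acceptor sites the central figure. Resistance to competitor shows that POT1a stays on, yet the bound overhang could still reach the duplex away from your boundary label. Retain the terminal donor and test Atto 647N at the boundary and some four and eight pairs inward, using one buffer and frame rate. Establish each construct's protein-free and bound levels, then report how many traces jump and their FRET range. Large jumps that persist after washout would undermine "locked." Silence at all three would support extension, within your time resolution.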